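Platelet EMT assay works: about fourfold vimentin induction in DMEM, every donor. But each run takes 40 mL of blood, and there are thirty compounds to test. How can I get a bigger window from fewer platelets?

Shrink the wells first. At 1 × 10⁸ platelets per mL, a 100 µL well needs only 10⁷, so thirty compounds in triplicate plus controls should take about 10 to 15 mL of blood. Use direct-lysis qPCR or vimentin imaging in 96-well plates.

For a bigger window, try adding EGTA just before the platelets, since DMEM's calcium may activate them prematurely. It may not help every line, so test 0 to 2.5 mM, expecting an optimum near 2 mM (above 3 mM can abolish induction). Check that attachment, baseline and the TGF-β response hold.

Also try SERPINE1 mRNA at 6 to 24 hours, which often responds more strongly than vimentin. Then titrate platelets in twofold steps and choose the lowest dose giving about 80% of the maximum.

If the compounds target the cancer cells, you could instead freeze single-use aliquots of pooled, thrombin-induced releasate, neutralising the thrombin with hirudin. Compounds targeting platelets need fresh, intact ones, and chelation can mask effects on aggregation.

Include vehicle, an ALK5 inhibitor and a viability check on each plate, then confirm hits in your existing assay, where fourfold is plenty.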